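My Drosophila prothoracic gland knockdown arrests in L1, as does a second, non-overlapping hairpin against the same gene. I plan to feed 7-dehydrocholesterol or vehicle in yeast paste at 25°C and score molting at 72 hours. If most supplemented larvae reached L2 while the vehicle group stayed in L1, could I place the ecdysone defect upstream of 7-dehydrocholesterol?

Best answer: People will ask about off-target effects, but your two independent hairpins make those unlikely.

The trouble is that you're testing an undemanding outcome, and those improve long before a system is repaired. A little additive can stop aggregates growing in a thawed protein sample, flattening its light-scattering trace, while nearly all the protein remains insoluble.

Your flat trace would be that one molt. Larvae with enzymes reduced throughout the pathway also mostly reach L2 on this precursor, probably because more substrate gets more hormone out of what RNAi leaves. You could declare the downstream reactions healthy when they aren't.

So no, beating vehicle at L2 wouldn't locate it. Include cholesterol, ecdysone and, if possible, 5β-ketodiol and 5β-ketotriol. Record the furthest stage on day 5, using ecdysone's L3 fraction as the benchmark. Poor rescue by cholesterol followed by full rescue by 7-dehydrocholesterol would put the last limiting step between them. Normal development on cholesterol would suggest uptake or trafficking. Rescue that builds compound by compound would suggest a pathway-wide reduction, pending ring gland expression data.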